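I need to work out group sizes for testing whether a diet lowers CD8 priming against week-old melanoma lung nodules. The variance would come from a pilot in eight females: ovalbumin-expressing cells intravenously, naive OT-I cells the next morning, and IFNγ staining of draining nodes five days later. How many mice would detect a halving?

My pilot samples a model just after its creation, while the real experiment samples it once settled. Early measurements can reflect the setup itself. Here dying injected cells probably activate antigen-presenting cells, so I could overestimate baseline IFNγ and budget for halving a response that is barely there.

Small established nodules can activate naive CD8 cells in tumor-free nodes yet yield few IFNγ producers, even without progressive growth. Day 1 is the exception. Other labs' results are mixed, so I must check our baseline.

I'll pilot day 7 transfers, with day 1 as a positive control and unchallenged recipients as background. I'll stain CD69 at 24 hours and, in parallel mice, IFNγ at five days. Group sizes will come from the day 7 data, provided they leave room for a decrease.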